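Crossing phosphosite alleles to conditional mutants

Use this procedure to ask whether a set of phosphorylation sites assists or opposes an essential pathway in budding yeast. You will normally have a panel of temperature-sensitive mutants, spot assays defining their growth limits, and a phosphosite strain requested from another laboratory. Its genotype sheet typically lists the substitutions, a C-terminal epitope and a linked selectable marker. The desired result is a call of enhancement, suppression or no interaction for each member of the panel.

A double mutant's growth reflects everything in the allele, and an epitope can reverse the effect of the substitutions. For example, net1-6cdk suppresses mitotic exit mutants when untagged but reportedly worsens them with TEV-9Myc attached. A tagged wild type cannot rule this out, because the tag may matter only on the mutant protein.

1. Treat the incoming strain as a source of DNA, and amplify the substitutions without the epitope. Every later conclusion depends on separating the two.
2. Place a counterselectable cassette in the native gene of our wild type, then replace it with that fragment, so that no foreign sequence remains. Use a diploid if the disruption impairs growth.
3. Sequence the complete gene and confirm its own stop codon. Crossovers within the fragment can leave some sites unchanged.
4. Verify the allele's expected cellular defect, since its published description came from a different construct.
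5. Cross to each conditional mutant and germinate at 23°C so that sensitive spores survive. Genotype by PCR or sequencing, as the allele is now unmarked.
6. Retest the conditional single mutants, because background suppressors can imitate rescue.
7. Spot tenfold dilutions of several independent doubles next to single-mutant siblings. Include temperatures under and over each growth limit, which reveal enhancement and suppression respectively.
8. Include a known enhancer to show that worsening is detectable. An upstream deletion may serve, but it cannot replace the phosphosite allele, because it may remove other functions.
9. Follow synchronized cells before making claims about timing, which colonies do not measure. Interpret suppression cautiously, since substitutions can do more than prevent phosphorylation.
10. Resolve disagreements with earlier reports by testing wild type and mutant, each tagged and untagged. The evidence for reversal covers one allele, is partly unpublished and lacks a reported tagged wild-type comparison, so it does not discredit tags generally.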